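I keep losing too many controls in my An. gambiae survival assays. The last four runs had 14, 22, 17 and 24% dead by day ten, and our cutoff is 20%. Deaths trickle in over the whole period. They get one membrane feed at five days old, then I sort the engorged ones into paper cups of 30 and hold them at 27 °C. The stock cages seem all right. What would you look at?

I'd look first at sugar access and humidity in the cups. A steady trickle with healthy stock points to holding conditions, whereas sorting injury mostly shows within two days. In order, I'd check these:

- Sugar pads may be drying or spoiling. Replace them daily with fresh 10% sucrose, cover them with an inverted cap, and check they are still wet in the morning, including weekends.
- Cups may be drier or hotter than the display says. Log conditions beside them, aim for 75 to 80% humidity, and keep them away from fans.
- Thirty may be too many for a small cup. Try 15 to 20 per 500 mL.
- The females may be ageing or poorly reared. They are 15 days old at the end, and replenished stock cages hide losses. Try feeding at three days and reducing larval crowding.

Split one control feed between your current setup, cups of 30 with covered pads and a loose humidity tent, cups of 15 with the same care, and a small cage. Use three cups per condition and count daily. If only the current setup does badly, it's sugar or humidity, while improvement only with more space suggests crowding. If everything does badly, turn to rearing and blood quality, and sort without chilling or CO2 if you use either.

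If losses persist on sugar alone, try 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose. Keep it brief, since longer supplementation can reduce susceptibility to ivermectin. The benefit is uncertain in An. gambiae, so compare control survival and any drug response against a sucrose-only group.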